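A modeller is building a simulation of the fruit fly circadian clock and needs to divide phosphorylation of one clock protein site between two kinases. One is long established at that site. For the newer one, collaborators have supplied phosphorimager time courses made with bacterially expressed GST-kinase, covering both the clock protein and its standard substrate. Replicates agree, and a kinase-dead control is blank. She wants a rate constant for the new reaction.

The usual approach divides the initial slope by enzyme and substrate concentrations and assigns the result to the kinase. Its flaw is that the slope belongs to the fusion preparation, which can phosphorylate substrates that the free kinase does not.

To see what is needed, write the background-corrected signals at early times and substrate concentrations well below saturation:

C = g × f × E × t × [clock protein] × (k + d)

P = g × f × E × t × [standard] × p.

Here g converts product to signal, f is the active fraction, E is enzyme concentration and t is time. The intrinsic efficiencies are k and p, and d is any extra efficiency peculiar to the tagged preparation.

P contains no d, so the positive control cannot expose it. A dead mutant sets f to zero, erasing k and d together. Replication simply remeasures their sum. Every control can therefore pass even when k is zero.

At equal substrate concentrations, R = C/P = (k + d)/p. The ratio cancels differences in active enzyme, but isolating k requires changing the preparation:

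1. Cleave GST from half a batch, remove tag and protease, and mock-treat the rest. Inspect cleavage and integrity on a stained gel.
2. Add a small-tag form, preferably also one from another host.
3. Titrate each on both substrates, matching molarities, times and exposures, and calculate R in the linear range.
4. Titrate the established clock kinase in parallel, and test the clock protein in its native complex.

If R agrees across forms, d is negligible, and k = R × p, with p obtained from calibrated standard counts. If cleavage eliminates only C, leave the fusion's constant out of the model and treat the detection limit as an upper bound on k. If P vanishes too, suspect damage and prepare fresh enzyme.

How often d matters is unknown, since the evidence concerns a single kinase. Even a verified k is an in vitro value whose relevance to clock neurons needs testing.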